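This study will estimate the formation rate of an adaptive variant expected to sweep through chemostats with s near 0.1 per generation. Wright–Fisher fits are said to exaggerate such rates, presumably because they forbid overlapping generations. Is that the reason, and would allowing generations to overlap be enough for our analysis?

On such simulated sweeps, Wright–Fisher recovers s but inflates the rate three- to fivefold. Model mismatch is responsible, though which omission matters is less clear. Neglecting generational overlap and nutrient-dependent growth may distort timing, or uncounted start-up growth may account for much of the excess. Adding overlap alone therefore might not suffice, whereas an explicit chemostat model removes the bias in simulation. We will simulate nutrient supply, consumption and growth, with Poisson divisions, washouts and mutations for ancestor, variant and other beneficial mutants, and estimate the rate by simulation-based inference.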